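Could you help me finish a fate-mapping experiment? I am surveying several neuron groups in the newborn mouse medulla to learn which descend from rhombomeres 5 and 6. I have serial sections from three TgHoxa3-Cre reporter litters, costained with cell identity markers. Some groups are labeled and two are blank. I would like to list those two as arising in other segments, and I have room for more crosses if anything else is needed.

Hold off on those two, because your line skips caudal r6 and either could originate there. Breed your reporter separately to MafB-Cre, which covers r5 and r6 completely, and Egr2-Cre, which marks r3 and r5. Compare all three domains at E11.5, since their edges are not firmly established, and then rescore. Among MafB-Cre-positive groups, those labeled by both other lines indicate r5, those sharing only TgHoxa3-Cre indicate rostral r6, and those sharing neither suggest caudal r6. Assign another segment only when MafB-Cre is negative and its coverage is confirmed.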